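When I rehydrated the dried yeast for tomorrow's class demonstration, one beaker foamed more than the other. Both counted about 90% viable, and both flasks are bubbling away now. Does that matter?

No, it doesn't matter. With about 90% viability and both flasks bubbling, both lots of yeast are healthy. Foam during rehydration varies with stirring, trapped air and traces of detergent or grease on the glass, and is a poor guide to activity.

Since they are already going, just make sure they still have something to ferment in class:

1. Leave them at room temperature overnight with an airlock or loose foil, never a tight seal, and stand them in a tray in case they foam over.
2. Check them an hour beforehand. If they have slowed, they have probably used up the sugar, so add about a teaspoon per 250 mL and stand them in water at 30 to 35 °C. Dissolve the sugar first, because dry crystals can make a flask froth over.
3. Keep a spare sachet handy. Fresh yeast in warm sugar water will usually be bubbling within 15 to 20 minutes.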